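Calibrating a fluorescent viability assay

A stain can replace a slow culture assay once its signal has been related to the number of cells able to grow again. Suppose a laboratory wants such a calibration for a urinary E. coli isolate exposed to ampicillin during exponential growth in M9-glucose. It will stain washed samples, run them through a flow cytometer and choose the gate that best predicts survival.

A calibration inherits the errors of its reference. Colonies on LB are the customary standard, but for at least one uropathogenic strain under these conditions they fall about 50-fold short of the survivors that regrow in liquid or under the microscope. An accurate stain would then appear to label dead cells as living, and adjusting the gate would build the plating loss into every later measurement.

The appropriate default is the most probable number (MPN). Part of each washed sample is diluted serially, 50 µL into 450 µL of ampicillin-free M9-glucose, along three rows of a 48-well plate. The plate is protected from drying and incubated, as a first estimate, for several hours of lag and about 28 generations. A standard table converts the numbers of turbid wells into a concentration.

Because three rows give only about fivefold accuracy, the calibration samples should span several orders of magnitude in survival, with more wells wherever finer discrimination is needed. This laboratory should set its gate against MPN counts across that range.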